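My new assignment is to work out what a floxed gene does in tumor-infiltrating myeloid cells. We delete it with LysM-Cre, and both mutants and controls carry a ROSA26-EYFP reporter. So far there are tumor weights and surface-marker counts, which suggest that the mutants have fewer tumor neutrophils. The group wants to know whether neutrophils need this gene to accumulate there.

First I need to know how many of those neutrophils are targeted. The driver's good performance in healthy blood cannot tell me. Within a tumor, EYFP may mark just one neutrophil in five, versus roughly one in two monocytes, macrophages and CD11b+ dendritic cells, even in Cre homozygotes. That expectation rests on one mammary model, and findings elsewhere vary, so I must check ours.

At our endpoint, I will identify populations by surface staining and score EYFP in each genotype, setting thresholds with Cre-negative tumor-bearing animals. Matching blood and lung will provide context, with alveolar macrophages as my nearly all-positive control.

Dark cells could be unrecombined or merely dim. I will therefore sort both fractions and test their DNA for recombination, assaying our floxed gene separately from the reporter. For phenotypes, I will compare EYFP-positive cells from mutants and controls with equal Cre and reporter copy numbers.

If most neutrophils retain the gene, their decline might be an indirect effect of better-targeted macrophages. Depletion or adoptive transfer would test that.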